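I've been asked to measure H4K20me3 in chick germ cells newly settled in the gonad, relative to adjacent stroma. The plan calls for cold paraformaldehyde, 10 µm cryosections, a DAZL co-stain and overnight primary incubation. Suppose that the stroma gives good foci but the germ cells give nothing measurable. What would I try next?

I'd be looking at a negative in one population, vouched for only by another. That establishes that the reagents work, but the same handling can leave a target detectable in some cells and undetectable in others.

Mouse germ cells at E11.5 are such a case. Routine fixation makes their reduced H4K20me3 look almost absent, perhaps by altering epitope availability. I don't know that chick cells follow suit, but if they do, I'd overstate the depletion.

My instinct would be retrieval, yet citrate alone doesn't prevent the false loss in mouse paraffin sections, whereas additional fixation preserves the signal. So I'll give washed slides 30 minutes in 4% paraformaldehyde at 37 °C before blocking, beside slides given ten minutes at room temperature. If foci emerge with the longer treatment, the blank was technical. Either way, I'll check the difference in drying-down spreads from fresh gonads before reporting it.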